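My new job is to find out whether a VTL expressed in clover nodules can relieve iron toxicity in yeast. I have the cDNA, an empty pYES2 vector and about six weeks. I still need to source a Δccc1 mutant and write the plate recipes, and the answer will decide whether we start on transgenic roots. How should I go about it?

"A Δccc1 mutant" specifies one gene and leaves the other six thousand open. Strains sharing a deletion needn't respond alike to a replacement gene, especially one that only partly does the job. If I take whichever is nearest, I could miss real activity and cancel the root work for nothing.

The nearest would be the BY4741 collection strain, and that one can miss legume VTL rescue that shows up in DY150, a W303 derivative. There isn't much evidence, and no known cause, but it's enough to choose by.

I'll write off for DY150 Δccc1 and its parent before cloning. Both get empty vector, and the mutant separately gets VIT1 or my gene. Then I'll spot fivefold dilutions on uracil-free galactose plates, with and without 5 mM FeSO4, looking for any gain over the empty-vector mutant. Should delays force a first attempt in BY4741, a negative will have to wait for confirmation in DY150.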